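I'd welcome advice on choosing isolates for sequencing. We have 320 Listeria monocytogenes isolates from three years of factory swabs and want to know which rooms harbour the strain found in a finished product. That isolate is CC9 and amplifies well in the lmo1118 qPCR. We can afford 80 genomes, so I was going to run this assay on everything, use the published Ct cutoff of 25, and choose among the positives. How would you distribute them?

Save some of those genomes for negatives. Near-identical members of one CC9 clone can differ in whether they carry lmo1118, even when your reference has it. The loss may be negligible or substantial, and evidence for high rates is limited to one clone, so measure yours.

1. Replace the published cutoff. For each assay, run known positives and negatives at matched DNA input and cut just above the early true positives. Other complexes can give signals below 25, so leave intermediate values unassigned.
2. Keep the CC9 positives. Test the negatives for your factory's other complexes, commonest first, and exclude only those clearly assigned.
3. Confirm the species of the remainder and sequence them. Fill the other places with CC9 positives across rooms and dates, plus a few exclusions for verification. If places run short, sample both candidate groups and report the rest as unresolved.
4. Call matches by genome-wide distance to the product isolate.

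The screen's missed fraction is about Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 share of the unassigned isolates you sequenced.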